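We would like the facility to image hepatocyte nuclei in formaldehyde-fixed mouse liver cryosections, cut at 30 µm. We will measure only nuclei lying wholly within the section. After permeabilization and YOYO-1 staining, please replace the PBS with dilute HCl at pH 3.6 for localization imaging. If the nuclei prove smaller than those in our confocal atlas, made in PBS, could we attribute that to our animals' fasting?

Nuclei clipped by the blade would look small, but your selection excludes them. Our concern is that only one side of the comparison undergoes a sudden change of solution, which can alter dimensions despite fixation.

Fixed cultured human nuclei plunged to pH 3.6 shrink by about 40% in volume within ten minutes, low salt notwithstanding. The mechanism is unknown and tissue may differ, but similar behavior here would pass for an effect of fasting.

You couldn't make that attribution yet. We suggest lowering the pH over hours, which distorts cultured nuclei much less and yields better localizations. We would seal sections in fresh PBS with glucose oxidase (0.5 mg/ml), catalase (40 µg/ml) and 10% glucose for three to five hours, tracking pH on a spare. Please include fed controls for identical treatment, and a spectrally separate nuclear label, so that we can compare the same nuclei before and after acidification.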